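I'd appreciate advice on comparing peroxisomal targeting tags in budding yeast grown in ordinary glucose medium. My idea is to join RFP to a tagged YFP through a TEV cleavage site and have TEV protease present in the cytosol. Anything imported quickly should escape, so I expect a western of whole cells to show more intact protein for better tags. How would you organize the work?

Your construct puts RFP on the far side of the cleavage site from the tag, and that gives you a better readout than the band. If the protease acts first, RFP loses its tag and remains cytosolic. If import comes first, RFP remains peroxisomal regardless of later cutting.

You need that because a fast tag and a slow one can look equally cleaved on a whole-cell western. The support for this goes no further than one reporter on a blot without densitometry, and the reason is unknown, but imaging separates such tags clearly.

Begin by building each reporter into four backgrounds: no protease, low protease from pREV1, about 12 times that from pRPL18B, and about 140 times that from pTDH3. Carry a known fast and a known slow tag throughout.

Put most of your effort into confocal imaging. Calculate peroxisomal RFP brightness divided by cytosolic RFP brightness, and compare tags at the same protease level. At the highest level, an enhanced PTS1 should score around ten times the minimal one. Avoid converting to percent imported, which requires assuming a peroxisomal volume.

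Next, check the order with VioE, which reveals residual enzyme activity even when the cytosol looks clear. In protease-free cells, express tagged VioE-YFP with cytosolic VioA and VioB. Measure prodeoxyviolacein by HPLC against a matched pex5Δ strain. Use pRPL18B for VioE, where you can expect the minimal tag to remove about two-thirds of the pigment and the enhanced tag nearly all. Expression from pTDH3 can hide the slower tag's effect entirely.

Finally, test the western. Split cultures of your two controls, at zero, intermediate and high protease, between the microscope and a rapidly quenched, quantitative blot. If the intact fraction follows peroxisomal RFP, you may rank by blot. If it doesn't, rank by the images.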